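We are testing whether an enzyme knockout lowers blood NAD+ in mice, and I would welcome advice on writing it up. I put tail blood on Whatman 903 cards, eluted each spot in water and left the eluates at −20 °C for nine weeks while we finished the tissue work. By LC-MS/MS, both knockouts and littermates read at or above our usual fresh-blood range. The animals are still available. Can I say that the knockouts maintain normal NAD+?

That claim could present NAD+ formed in the tube as NAD+ that circulated in the mouse. Dried spots lose the compound, but their water eluates can gain it in the freezer, ending at roughly twice the starting level or more. Enzymes washed off the paper are the likely source. Your littermates do not rescue the comparison, since you cannot assume an equal gain in both genotypes.

I would bleed both groups again onto guanidinium-coated DMPK-B cards, refrigerate those and extract without delay in water containing labelled standard. Either inject straight away or add two parts acetonitrile to one part eluate before freezing. Treating the old tubes now will not bring back their original concentrations.

This advice rests on limited human evidence, so check it in your colony. Split fresh extracts from several mice of each genotype, measure one portion immediately and the other after your intended storage, and accept only 85–115% of the first value. Test card storage separately, and compare some spots with liquid blood extracted at collection. Base your conclusion on the new measurements.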